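At a glance, you might think that certain antibody fragments tear the HIV envelope protein apart. Under the electron microscope they sit on lone subunits, and never on the stabilised assembly of three. Yet they probably just cannot reach their site while neighbouring subunits close over it. A more open assembly can show them bound to an intact whole.

Now consider amyloid fibrils, which are usually tracked by a dye that glows on binding them. Grow them with a certain polymer and the dye barely responds, although microscopy shows plenty of fibrils. The polymer possibly coats the grooves that the dye needs. In both cases, what may be only a covered site is taken as evidence that a structure has been disrupted.

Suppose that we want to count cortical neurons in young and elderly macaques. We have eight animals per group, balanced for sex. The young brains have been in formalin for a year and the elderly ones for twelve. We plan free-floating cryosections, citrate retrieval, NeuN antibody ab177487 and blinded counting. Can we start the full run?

Notice that a cell is counted only if one site is accessible, and that our groups differ in a treatment that could obstruct it. NeuN is our fibril, the antibody our dye, and formalin cross-links perhaps our coating. We might undercount the elderly brains and blame ageing. Unlike the polymer, however, twelve years of fixation cannot be left out, so we look for a probe that tolerates them.

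In human cortex, that tolerance belongs to the individual antibody. Rabbit ab177487 works at one year but can fail from five, whereas mouse ab104224 can work at twenty, and both are monoclonal. Results differ among laboratories, and for macaques this is only a suspicion. Test both on each group, starting ab104224 at 1:5,000 after twenty minutes of hot citrate retrieval at pH 6.0. Check blank areas with cresyl violet, and obtain groups matched for fixation time before you count.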